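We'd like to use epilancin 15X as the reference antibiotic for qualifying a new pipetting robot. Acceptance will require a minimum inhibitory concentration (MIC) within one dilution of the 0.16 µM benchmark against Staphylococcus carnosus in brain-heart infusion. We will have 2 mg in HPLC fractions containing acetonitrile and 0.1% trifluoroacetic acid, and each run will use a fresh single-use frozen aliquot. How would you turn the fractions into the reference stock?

The usual worry with a standard is decay through repeated thawing, but your single-use aliquots take care of that.

I would attend instead to the fact that you are borrowing a target value for an ionic compound that you prepare yourselves. Such a compound leaves purification paired with whichever ions the solvent offered, and they persist in the dry solid. A reference value obtained with one pairing may not hold for another. Because every aliquot shares the discrepancy, it can look just like a systematic instrument fault.

The 0.16 µM figure describes epilancin 15X after exchange into its chloride salt. Your fractions will yield the trifluoroacetate, which gives markedly higher MICs even though the ion is too dilute to affect the bacteria directly. This is an empirical finding without an explanation. An accurate robot could fail qualification, and you would go hunting for a dispensing error.

Remove the trifluoroacetate before aliquoting. Dilute the fractions with water and lyophilize them. Dissolve your 2 mg in about 6 mL of 2 mM HCl, freeze it in liquid nitrogen and dry it overnight, performing this acid step at least three times. Drying from plain water won't substitute. Then dissolve the solid in sterile water and measure the concentration. Before judging the robot, check one aliquot by hand at 10⁵ CFU/mL and 37 °C for 18 hours, where it should give about 0.16 µM.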